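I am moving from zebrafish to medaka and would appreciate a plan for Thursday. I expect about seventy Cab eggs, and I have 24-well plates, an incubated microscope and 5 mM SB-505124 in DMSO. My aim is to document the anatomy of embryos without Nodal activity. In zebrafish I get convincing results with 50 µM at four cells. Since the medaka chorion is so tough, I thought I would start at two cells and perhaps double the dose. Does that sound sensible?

Medaka embryos that meet SB-505124 before the blastula stage have been reported to disintegrate, even though zebrafish tolerate it during cleavage. The mechanism is unknown, but starting at two cells is likely to cost you the clutch. You also need much less drug than you think, as 7.5 µM works through the chorion.

On Thursday morning, separate the eggs with forceps without dechorionating them. Prepare medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Share the eggs among wells holding 1 mL each, and incubate at 28 °C with no inhibitor.

The decisive moment comes roughly 6–8 hours after fertilization. Look for blastula morphology, stages 10–11, and put aside anything younger. Stay nearby, because by gastrulation Nodal will already have done work you meant to prevent.

Now dose the blastulae. The stock required is final volume × final concentration ÷ stock concentration, which for you is 1,000 µL × 7.5 µM ÷ 5,000 µM, or 1.5 µL per well. Control siblings get 1.5 µL of DMSO. Leave both in place.

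Take an image every 5 minutes, still at 28 °C, between about 8 and 45 hours after fertilization. Unremarkable early frames are no cause for worry, as the bulky yolk, oil droplets and filaments conceal most changes until late segmentation.

Success means whole embryos that lack somites, have severe central nervous system abnormalities and are often cyclopic. Keep a separate count of any that fall apart. Should that happen while controls thrive, revisit your staging first. Should survivors look only mildly affected, alter the concentration without moving the start earlier.

Treat this as a workable starting point from one laboratory. How often early exposure destroys embryos, and how that depends on dose, remains unclear. If your fish respond differently, try a grid of stages and concentrations, score survival and defects independently, and take the lowest reliable dose at a well-tolerated stage.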